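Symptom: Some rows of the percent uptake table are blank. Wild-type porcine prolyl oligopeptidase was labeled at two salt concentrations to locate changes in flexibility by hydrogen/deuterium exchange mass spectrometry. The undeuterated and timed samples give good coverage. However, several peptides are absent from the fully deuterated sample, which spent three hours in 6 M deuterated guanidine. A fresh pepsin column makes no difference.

Suspect self-cleavage, especially if the missing peptides contain proline or alanine. Although this enzyme prefers short substrates, it can cut itself in guanidine, before pepsin is involved.

Remake the control in two tubes. Before adding denaturant, saturate one with a tight-binding active-site inhibitor and confirm that activity is gone. Add only solvent to the second. Normalize vulnerable peptides against the first tube. Use the second for the catalytic peptide, if present, because covalent inhibition can conceal it. The evidence is only qualitative, so test the diagnosis by seeing whether the inhibitor brings the peptides back.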